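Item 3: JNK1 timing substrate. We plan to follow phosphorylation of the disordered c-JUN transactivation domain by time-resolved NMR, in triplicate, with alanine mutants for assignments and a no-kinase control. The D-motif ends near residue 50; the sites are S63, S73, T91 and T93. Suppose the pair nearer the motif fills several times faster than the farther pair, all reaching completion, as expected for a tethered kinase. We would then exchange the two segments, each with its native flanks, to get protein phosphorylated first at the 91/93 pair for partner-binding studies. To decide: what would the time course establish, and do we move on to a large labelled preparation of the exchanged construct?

The time course would establish the order and apparent rates of phosphorylation in the native domain. Triplicates, alanine assignments and the no-kinase control make noise, misassigned peaks and spontaneous spectral change unlikely explanations, and completion shows that all four sites are accessible. What it would not establish is that distance from the D-motif causes the order.

The nearer sites are both serines and the farther sites are both threonines, each with different neighbours. Position and local sequence therefore vary together. Proline-directed kinases can discriminate between those acceptors and their flanks, and T91 and T93 are close enough for phosphorylation of one to affect the other. A kinase that simply preferred the S63 and S73 sequences would give the same curves as one governed by tether length. Nor does tethering guarantee that closer is faster, since a site needs enough intervening chain to reach the active site, and a disordered linker can bring all four within reach.

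This matters because the exchange moves each pair with its native flanks. If position dominates, the order should reverse. If sequence dominates, the serines will still fill first from their new location. If both contribute, a severalfold difference could shrink to near equality, leaving a mixture with no useful stopping time. The alanine mutants cannot settle this, because they do not move any site. Even a modest reversal might be inadequate, since binding studies need the threonine pair largely filled while the serines remain mostly unmodified.

Make the exchanged construct, but hold the large labelled preparation until you have run one small-scale time course on it, using a minimal NMR sample or site-resolved mass spectrometry. If that shows a window with high 91/93 occupancy and little serine phosphorylation, scale up and quench at that point. If it does not, abandon timing as the route and phosphorylate the S63A/S73A protein to completion in the native arrangement, using its unphosphorylated form as the binding comparison.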